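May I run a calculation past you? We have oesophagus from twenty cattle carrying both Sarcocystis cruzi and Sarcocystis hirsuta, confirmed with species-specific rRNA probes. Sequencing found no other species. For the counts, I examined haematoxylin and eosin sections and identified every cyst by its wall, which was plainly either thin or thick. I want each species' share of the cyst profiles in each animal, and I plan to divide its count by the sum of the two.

Go ahead with that calculation. Dividing by the sum becomes misleading when each count comes from a separate probe, because one probe may leave parasites unlabelled, and a genus-wide count is then needed to expose the gap. Your counts come from wall structure on one routine stain, with every cyst identified, so probe sensitivity never enters them. Calculate thin-walled cysts divided by all cysts for S. cruzi, and take the remainder for S. hirsuta. Report each animal's counts beside its shares, and treat the animal as the unit of replication.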